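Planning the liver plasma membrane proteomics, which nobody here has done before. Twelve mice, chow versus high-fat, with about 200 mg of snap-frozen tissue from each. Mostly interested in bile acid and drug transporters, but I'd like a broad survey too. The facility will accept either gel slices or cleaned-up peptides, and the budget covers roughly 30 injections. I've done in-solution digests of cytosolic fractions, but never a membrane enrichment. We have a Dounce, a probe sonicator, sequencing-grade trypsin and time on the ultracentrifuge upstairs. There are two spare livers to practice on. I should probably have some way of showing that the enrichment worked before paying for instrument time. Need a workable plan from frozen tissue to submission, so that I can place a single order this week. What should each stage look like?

I'd make carbonate-washed crude membranes, digest on S-Trap columns and submit peptides for label-free DIA. Gradients give purer plasma membrane, but recovery from frozen, fatty liver is variable. Rehearse everything on the spare livers, then process diets in balanced batches.

- Dounce 100 mg, keeping the rest frozen, in 2 mL of cold 250 mM sucrose, 10 mM HEPES pH 7.4, 1 mM EDTA and protease inhibitors. Save some homogenate.
- Spin at 1,000 g for 10 minutes. Rehomogenize the pellet, respin and pool the supernatants, avoiding the fat.
- Pellet at 100,000 g for an hour. Resuspend in 100 mM sodium carbonate for 30 minutes on ice to strip soluble proteins, then pellet again and rinse.
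- Sonicate in 5% SDS, 50 mM TEAB in short bursts to avoid heating, and measure protein by BCA.
- Blot equal protein from homogenate, first pellet, cytosol and membranes. Denature these at room temperature, since transporters can aggregate into higher bands even at 65 °C. Look for severalfold enrichment of Na/K-ATPase (basolateral) and BSEP (canalicular), with GAPDH depleted. If much stays in the first pellet, homogenize further. Plenty of ER and mitochondrial protein will remain.
- Reduce 50 µg with 5 mM TCEP, alkylate with 20 mM iodoacetamide and load following the S-Trap instructions. Digest overnight at 37 °C with 1:10 trypsin, then elute and dry.

Spend two injections on practice preparations to confirm that Ntcp, Bsep, Mrp2 and the Oatps are detected. Twelve randomized samples and three pooled quality controls then leave thirteen for repeats or targeted runs on scarce transporters. Record membrane yield per gram and blot the markers across all twelve, because diet can alter recovery and mimic regulation.

Order S-Trap micro columns with spares, TEAB, TCEP, iodoacetamide, SDS, phosphoric acid, sodium carbonate, inhibitors, a BCA kit, low-binding tubes, the three antibodies and any missing buffer ingredients or secondaries. Add LC-MS grade water, methanol, acetonitrile and formic acid. Before sending the order, check that you have 100 µg of trypsin and carbonate-compatible ultracentrifuge tubes, and confirm that the facility runs DIA.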